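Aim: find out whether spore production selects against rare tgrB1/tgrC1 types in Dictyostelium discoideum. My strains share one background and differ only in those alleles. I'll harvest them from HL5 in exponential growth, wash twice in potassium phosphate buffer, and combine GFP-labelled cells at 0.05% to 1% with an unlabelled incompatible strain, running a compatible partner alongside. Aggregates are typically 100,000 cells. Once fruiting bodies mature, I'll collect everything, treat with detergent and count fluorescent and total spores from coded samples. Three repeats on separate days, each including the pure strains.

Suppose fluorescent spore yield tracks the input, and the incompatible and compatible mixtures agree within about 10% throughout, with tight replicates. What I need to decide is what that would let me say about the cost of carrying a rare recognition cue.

Detergent counting was developed for ordinary Dictyostelium fruiting bodies and relies on mature spores resisting a treatment that lyses amoebae. Incompatible cells that stalled in development would therefore be lost from the count, as they should be. These strains share their spore coat genes, while the pure strains and compatible mixtures control for intrinsic sporulation and GFP visibility.

Rare cells might escape a penalty by gathering into their own fruiting bodies. However, the inputs supply only 50 to 1,000 cells per typical aggregate. At the lowest frequency, nearly all would have to find one another among a 2,000-fold excess and then sporulate normally, which is unlikely. Sporulation within the majority's structures is more plausible, even if the strains segregate transiently.

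The result would support the conclusion that a rare tgrB1/tgrC1 type carries no detectable spore production cost, to within about 10%, at frequencies of 0.05% to 1% under these conditions. That argues against strong selection eliminating rare cues at this step and could help explain their diversity. Smaller costs, and effects on germination or dispersal, remain outside the measurement.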